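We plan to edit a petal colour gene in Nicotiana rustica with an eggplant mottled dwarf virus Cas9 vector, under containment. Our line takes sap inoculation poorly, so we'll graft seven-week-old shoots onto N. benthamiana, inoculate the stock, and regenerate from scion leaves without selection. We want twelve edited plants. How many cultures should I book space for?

That number depends on two transfers you haven't measured: from donor to recipient, and from leaf to shoot. The expected direction of sap flow can mislead about where a vector edits best, and regeneration needn't sample cells evenly. Your scions may therefore edit poorly, and their shoots more poorly still, leaving you short.

This is a suspicion for your species. In common tobacco, limited evidence puts editing about three times higher when it is the rootstock, probably through more extensive infection. Edited plants then appear at about half the leaf frequency, apparently because infected cells regenerate badly.

Before booking, graft both ways, heal for seven days, inoculate the N. benthamiana partner, and sequence recipient leaves. Use whichever arrangement edits more, and provisionally halve its figure. With 40% leaf editing, book for sixty shoots plus a margin, and revise after genotyping the first batch.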